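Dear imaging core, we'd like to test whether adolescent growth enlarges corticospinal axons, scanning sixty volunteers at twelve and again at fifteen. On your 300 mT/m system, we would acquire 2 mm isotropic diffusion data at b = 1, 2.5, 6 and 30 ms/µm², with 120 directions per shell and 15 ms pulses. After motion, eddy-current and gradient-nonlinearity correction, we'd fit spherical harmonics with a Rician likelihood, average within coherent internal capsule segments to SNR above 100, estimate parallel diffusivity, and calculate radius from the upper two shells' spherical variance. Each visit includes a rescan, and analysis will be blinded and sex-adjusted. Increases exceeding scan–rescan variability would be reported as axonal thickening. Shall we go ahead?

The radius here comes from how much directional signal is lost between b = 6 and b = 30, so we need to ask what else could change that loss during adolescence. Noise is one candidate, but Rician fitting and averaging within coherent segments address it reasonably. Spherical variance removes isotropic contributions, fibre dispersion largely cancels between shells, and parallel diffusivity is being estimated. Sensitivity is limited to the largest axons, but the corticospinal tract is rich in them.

But are axons the only source of directional signal at these b-values? Mobile extracellular water is mostly suppressed, whereas water confined in glial processes can persist. Round cell bodies cancel from the variance, but processes cancel only if they point evenly in all directions, which is doubtful inside an aligned tract. Because attenuation grows with the fourth power of radius, a few thick processes could raise the estimate. Glial maturation might then pass for axonal growth, and it would repeat faithfully on every rescan.

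The same shells offer a test. The spherical mean also yields a radius, but weights glia differently. If both describe a single axonal compartment, they must agree.

I would keep the acquisition, calculate both radii from b = 6 and 30, and compare them by segment at each age. If they differ systematically beyond rescan variability for plausible parallel diffusivities, report both as effective MR radii that may include glia. Agreement would support axonal thickening as the reading of an increase, without proving it.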